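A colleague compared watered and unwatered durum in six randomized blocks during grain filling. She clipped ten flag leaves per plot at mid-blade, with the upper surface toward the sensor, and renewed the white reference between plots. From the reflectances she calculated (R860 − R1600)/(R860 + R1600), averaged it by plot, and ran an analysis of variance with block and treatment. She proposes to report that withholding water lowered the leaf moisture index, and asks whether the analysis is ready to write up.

This index causes trouble when readings from different leaf faces are pooled or compared. The lower face of a wheat flag leaf tends to be more reflective in the near infrared and less so at 1600 nm, probably for structural or compositional reasons. It therefore scores wetter, although the strong water bands suggest the reverse. Mixed readings call for a paired test of the faces or for water thickness fitted with a leaf model.

Her readings all came from the upper surface. No difference in orientation exists between her treatments, and an index using 1600 nm on a fixed face is a suitable way to detect water regime. She needs neither extra scans nor model fitting for this claim.

The analysis can go ahead as planned. Averaging by plot correctly treats the plot as the experimental unit, and including block matches the design. After the ordinary look at residuals, she should report the treatment means and their difference with a confidence interval, and describe the clip position and surface in her methods.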